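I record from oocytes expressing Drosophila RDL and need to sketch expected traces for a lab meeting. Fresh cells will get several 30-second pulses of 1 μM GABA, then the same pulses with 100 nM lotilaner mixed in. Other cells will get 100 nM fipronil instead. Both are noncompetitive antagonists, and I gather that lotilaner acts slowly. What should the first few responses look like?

Draw lotilaner's first peak above control, at roughly 130%. Let it sag while staying slightly above control at 30 seconds, then draw later peaks near 70%. Fipronil should inhibit from the first pulse and more deeply on the second.

Slow binding suggests an unchanged first peak, but speed does not tell you direction. An allosteric antagonist can increase current on first contact. The evidence for this is narrow, covering lotilaner on the fly receptor at your concentrations, so check it as you record.

Confirm that 1 μM GABA is around EC10 or lower. Give a never-exposed cell five control pulses at one-minute intervals, then two to five with drug and GABA arriving together. For both peak and end-of-pulse current, calculate 100 × test current / corresponding current in the last control pulse. Keep every pulse separate, because averaging 130% and 70% suggests that nothing happened. Alongside fipronil, run lotilaner's chirally pure inactive enantiomer, which should stay within about 10% of control.

Measure potency by preincubation in other cells, where you should expect no overshoot.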